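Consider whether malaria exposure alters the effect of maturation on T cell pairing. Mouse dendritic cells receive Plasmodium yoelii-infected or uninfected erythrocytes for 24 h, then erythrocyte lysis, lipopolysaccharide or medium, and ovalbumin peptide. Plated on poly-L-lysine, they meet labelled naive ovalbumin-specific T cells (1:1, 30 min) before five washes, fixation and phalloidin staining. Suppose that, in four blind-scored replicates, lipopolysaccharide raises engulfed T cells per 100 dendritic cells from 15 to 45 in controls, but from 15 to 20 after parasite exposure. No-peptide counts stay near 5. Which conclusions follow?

Subtracting the no-peptide background, lipopolysaccharide raises pairing from 10 to 40 per 100 dendritic cells in controls, but from 10 to 15 after exposure, a gain of 30 against 5.

Poly-L-lysine could trap bystanders, while washing, fixation and scoring could alter which contacts count. However, background is only 5 against a gap of 25, unstimulated counts match, and scoring is blind. Handling would have to remove roughly 60% of specific pairs from just one group. Uniform cell loss cancels in your denominator, and pairs that shear more easily would themselves indicate weaker adhesion.

Saturation is also unlikely. At 1:1, the exposed cells retain only about a fifth of the T cells, while controls show that at least 45% can pair. Settling and adhesion take minutes to tens of minutes, so 30 minutes is reasonable, although it cannot separate slower formation from poorer stability.

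You can conclude that exposure to infected erythrocytes strongly blunts the lipopolysaccharide-induced increase in stable, antigen-dependent pairing, by roughly 80%, while leaving baseline pairing intact. Whether the cells fail to mature or mature but hold T cells poorly remains open, and measuring MHC class II, CD86 and ICAM-1 would help distinguish these.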